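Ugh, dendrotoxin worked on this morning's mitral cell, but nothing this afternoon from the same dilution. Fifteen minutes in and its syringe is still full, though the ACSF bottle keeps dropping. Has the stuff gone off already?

The toxin is probably fine. A full syringe and a falling ACSF bottle mean the cell is still getting plain ACSF, so the dendrotoxin hasn't reached it.

Check the stopcock or valve first: the toxin line should be open and the ACSF line closed. If that's right, look for a closed clamp or tubing stuck shut in a pinch valve, then an airlock. On a gravity system, the syringe also needs to be vented and high enough to flow. To test it, disconnect the toxin line at the manifold, close off that port and open the line over a clean tube. If nothing drips, prime it gently there, so you save the solution and don't send a bubble at your cell. Replace the tubing if it stays blocked.

If the cell is still healthy, take a fresh baseline, switch over and confirm that the syringe level falls while the bottle stops. Allow 10 to 15 minutes from when the toxin reaches the chamber. If you've lost the cell, the slice should still be usable, since it hasn't been exposed.

Only if you get good flow and still no effect would I make a fresh dilution, with 0.1% BSA, because dilute peptide can stick to plastic over a few hours.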